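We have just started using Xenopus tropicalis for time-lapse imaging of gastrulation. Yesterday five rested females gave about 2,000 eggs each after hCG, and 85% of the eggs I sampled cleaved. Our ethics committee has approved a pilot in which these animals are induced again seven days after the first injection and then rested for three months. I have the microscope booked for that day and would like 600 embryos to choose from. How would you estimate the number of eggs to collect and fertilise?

Most people would divide 600 by 0.85, fertilise about 700 eggs, and worry mainly that the frogs will lay less. In Xenopus laevis, that puts the worry in the wrong place. Rested females induced again after a week lay about as many eggs as before, because the ovary holds oocytes at all stages. Cleavage is more likely to suffer, and about two-thirds of the earlier proportion is a cautious expectation.

Even in laevis, that decline is less certain than the maintained yield. Neither can be assumed for tropicalis, so use them only as starting guesses that your pilot will test.

1. Record every female's first egg count and her cleavage proportion, using about 200 eggs per frog.
2. Provisionally expect 2,000 eggs each again, with cleavage of 0.65 × 0.85, or about 0.55.
3. Divide your target by that value. You need about 1,100 eggs, so prepare roughly one and a half times the dishes you would otherwise use. Your five frogs should cover this easily. If you ever need every egg they lay, you will have to add females instead.
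4. Take eggs from all five and keep each clutch in its own dishes, since a single failure could otherwise spoil the imaging day.
5. Look at cleavage as early as you can, and have sperm ready for a further round if the count is low.
6. Fertilise eggs from rested females alongside them with the same sperm. If both groups do badly, suspect the sperm or the conditions that day. If only the re-induced group repeatedly does badly, the schedule is the likelier cause.
7. Count the whole second clutches too. After several cycles, check whether yield holds, and replace 0.65 with mean second-session cleavage divided by mean first-session cleavage.

Use your approved tropicalis hormone dose and monitor recovery closely, because repeat ovulation is an added stress in laevis and may be in your animals too.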